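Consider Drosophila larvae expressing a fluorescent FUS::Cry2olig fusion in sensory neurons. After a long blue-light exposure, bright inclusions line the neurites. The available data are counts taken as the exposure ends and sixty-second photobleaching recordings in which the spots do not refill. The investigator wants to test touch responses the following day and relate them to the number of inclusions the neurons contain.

Suppose material leaves inclusions with half-life h. The fraction lost by time t is 1 − 2^(−t/h). For h = 360 minutes, that is about 0.2% during the recording but about 94% after a day. A flat trace is therefore compatible with nearly complete loss before testing.

Indeed, TDP-43::Cry2olig inclusions in worms can stay immobile for six dark hours, dissolve near twelve, and give way to mainly nuclear signal. Results vary between laboratories, and the fly lifetime needs its own measurement.

The mean count N(t) along a fixed neurite length comprises induced inclusions plus a background D(t), measured in age-matched unlit larvae. Subtracting background and normalizing gives the surviving fraction:

R(t) = [N(t) − D(t)] / [N(0) − D(0)].

Measure it at 0, 1, 6, 12, 16 and 24 hours, alongside Cry2olig-only controls. Blue imaging light can induce new clusters, so each point requires fresh larvae. Check that neurons losing inclusions remain intact.

Test touch responses while R is near one. Until that interval is known, test immediately after illumination and confirm inclusions in siblings.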